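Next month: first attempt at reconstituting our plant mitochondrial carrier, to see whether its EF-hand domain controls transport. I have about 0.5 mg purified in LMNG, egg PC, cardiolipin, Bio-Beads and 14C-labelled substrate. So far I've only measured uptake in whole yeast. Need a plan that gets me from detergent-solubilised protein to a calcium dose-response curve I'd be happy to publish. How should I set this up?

Establish robust exchange first, then titrate calcium on a single batch at constant free magnesium. Most mitochondrial carriers are antiporters, so preload with 10 to 20 mM unlabelled substrate.

Start with 20 µg protein and 10 mg egg PC containing 5 to 10% cardiolipin per ml, in 20 mM HEPES, 50 mM KCl, 5 mM EGTA, about 3 mM ultrapure MgCl2, pH 7.2. Solubilise the lipid with about 20 mg Triton X-100 or C12E8, then add protein, keeping LMNG carryover minimal because beads remove it poorly. Add roughly 600 mg washed, wet Bio-Beads in four portions at 4 °C, leaving the last overnight. Remove external substrate on Sephadex G-75 in osmotically matched buffer. Budget 100 µg for pilots and snap-freeze the rest in aliquots.

Keep about 1.5 mM magnesium free in every column and assay buffer. Cardiolipin liposomes can lose uptake without divalent cations, probably through destabilisation, so adding calcium back mimics regulation. KCl may help, but don't rely on it.

Add 50 to 100 µM labelled substrate at 25 °C and sample from 15 seconds to 30 minutes, with and without 100 µM free calcium. Stop with a validated inhibitor (try pyridoxal phosphate plus bathophenanthroline), remove external label on a small column and count. Include protein-free, unloaded and inhibitor-first controls. If uptake is poor, try destabilising preformed liposomes instead, or exchange the protein into DDM.

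For the curve, measure initial rates at 10 to 12 free calcium concentrations from about 10 nM to 1 mM, plus EGTA with magnesium but no calcium. Use EGTA up to about 1 µM, HEDTA or NTA above that (both also bind magnesium), and unbuffered calcium at the top. Calculate free calcium and magnesium with MaxChelator, readjust the pH and verify calcium with an electrode or indicator. If your substrate is ATP, include it in the calculation, inside and out, since both metals change which complexes are available for transport.

Insertion may go both ways, so keep EGTA and magnesium inside and titrate outside to address only outward-facing EF hands. Protease accessibility will tell you that fraction.

For publication, fit a Hill equation to each of three independent reconstitutions from at least two preps. Start making a folded EF-hand mutant that cannot bind calcium now, along with the carrier domain alone. Claim regulation through the EF hands only if wild type responds with magnesium present and neither control does.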